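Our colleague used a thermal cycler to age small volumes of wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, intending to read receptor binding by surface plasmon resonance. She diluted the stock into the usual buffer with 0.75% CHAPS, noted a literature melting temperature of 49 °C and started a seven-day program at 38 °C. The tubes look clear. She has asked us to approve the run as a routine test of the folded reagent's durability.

The run needs restarting with fresh aliquots. Her 49 °C describes detergent-free protein, whereas in this buffer the midpoint is about 37 °C. Half or more is probably unfolded, however clear the tubes look. She should follow tryptophan fluorescence during heating in her actual buffer, then program a hold below the onset, starting 10–12 °C under the midpoint. Expect about 25 °C. A CHAPS-free control will test whether the detergent is responsible, which remains unproven. Shifts differ in size and sign among proteins and detergents, so she should remeasure whenever either changes.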